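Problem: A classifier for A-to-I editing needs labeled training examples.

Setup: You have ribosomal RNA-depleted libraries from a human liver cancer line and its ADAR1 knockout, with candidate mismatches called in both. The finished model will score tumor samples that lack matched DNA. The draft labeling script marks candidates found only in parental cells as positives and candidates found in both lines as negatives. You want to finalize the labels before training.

Likely fault: These labels would teach the model to reject real intronic editing. ADAR2 remains active in the knockout and, even outside neural cells, can sustain nearly half of clustered Alu editing across most edited transcripts.

Fix: Take your negatives from a comparison with an ADAR1/ADAR2 double knockout. In pooled parental reads, merge mismatches of one type within 100 nucleotides and keep clusters of five or more sites. For each genotype, calculate E = G/(A+G) over their reference adenosines. Positives need 1 − E(double)/E(parental) ≥ 0.85. Negatives are clusters essentially unchanged in the double knockout. Withhold intermediate and poorly covered clusters, and assess isolated sites separately. Use the single knockout only to annotate ADAR1 dependence.

If no double knockout is available: Leave persistent candidates unlabeled unless a genomic variant or misalignment explains them.

Verify: Laboratories report mixed results on how much editing persists. Call clusters afresh in each knockout and compare editing-type transitions with C-to-T and G-to-A. An excess in the single knockout indicates surviving editing, and it should disappear in the double.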